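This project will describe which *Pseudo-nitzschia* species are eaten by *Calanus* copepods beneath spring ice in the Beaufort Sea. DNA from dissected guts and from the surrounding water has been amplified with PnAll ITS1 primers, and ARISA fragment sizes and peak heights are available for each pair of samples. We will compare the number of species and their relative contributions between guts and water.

Peak identity will be settled before any dietary measure is calculated. The primers also amplify the ice-associated diatom *Fragilariopsis oceanica*, so a meal of it would otherwise appear as an extra *Pseudo-nitzschia* species and as avoidance of the real ones.

Sizes will be calibrated with sequenced products, binned at 1 bp and placed in three classes. Targets comprise 142, 147, 150/151, 168, 178 and 180 bp. The 190 bp peak will be recorded as *F. oceanica*. Everything else will remain unassigned, even to genus.

Richness will count targets, with 150/151 counted once, and an upper estimate will add unassigned peaks. Each proportion will equal target height divided by summed target height, and will be undefined where targets are absent. The other two classes will be reported as shares of all signal.

We will repeat the comparison with unassigned peaks in the denominator and sequence those that affect it. Because these assignments may not transfer to gut material, common gut peaks will also be sequenced. Proportions will refer to amplified copies rather than cells eaten.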